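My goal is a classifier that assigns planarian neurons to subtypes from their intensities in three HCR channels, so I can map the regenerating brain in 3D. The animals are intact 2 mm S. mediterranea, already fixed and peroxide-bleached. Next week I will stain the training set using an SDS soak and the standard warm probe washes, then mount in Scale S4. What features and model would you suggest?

Change the staining before training, or faint interior neurons will be classified as negative. SDS improves neither brightness nor penetration, and proteinase K mainly helps penetration. Give your bleached worms half an hour in DEEP-Clear S1 at 37°C, without protease, to gain both. Move probe washes to about 23°C for around threefold more signal. Swap Scale S4, which eliminates HCR fluorescence, for 80% glycerol.

Few transcripts have been tested this way, so check each channel against depth and negative controls. Then try logistic regression on background-subtracted intensities, validating on held-out animals.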